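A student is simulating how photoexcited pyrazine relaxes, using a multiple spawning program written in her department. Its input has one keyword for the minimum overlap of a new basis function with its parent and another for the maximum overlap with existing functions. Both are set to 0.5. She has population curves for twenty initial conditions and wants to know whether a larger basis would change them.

The natural first move is to raise the maximum allowed overlap, and here that is sound. It backfires in FMS90, where one number, omax, also sets the minimum parent-child overlap, so a value near 0.9 can discard useful spawns and slow the decay. This program gives each test its own keyword, so relaxing one does not tighten the other. She should leave the parent requirement at 0.5, increase the maximum to 0.6 and then 0.7, and rerun the same initial conditions. If the curves agree, they are stable with respect to that limit.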